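When two things overlap in a picture, does one belong to the other? Consider caveolae, tiny pits in the cell membrane. They often adjoin other pits, coated with clathrin, and a protein on a clathrin rim can blur into the caveola next door. You find out by labelling clathrin too. Any unresolved neighbour can lend its signal to your target.

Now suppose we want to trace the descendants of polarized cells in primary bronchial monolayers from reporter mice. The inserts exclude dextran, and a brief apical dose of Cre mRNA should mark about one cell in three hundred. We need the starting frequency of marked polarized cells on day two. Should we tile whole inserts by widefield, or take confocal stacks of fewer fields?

Viewed from above, membership again rests on overlap. Our caveola is the sheet, and our clathrin pit is any unpolarized cell perched on it. Such cells meet the dose first, so we should suspect that widefield would overcount polarized founders. Here the neighbour lies above, so we need depth as well as labels.

Take the stacks. Blocking dextran, or showing perfect junctions, says nothing about what sits on a sheet, and scoring just the top layer would select the wrong cells. Stain nuclei, ZO-1 and E-cadherin, and step by a micrometre or less to above the highest cell. View each positive from the side, in XZ and YZ. Does it share its neighbours' junctional belt, or sit above it? Keep two tallies.

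And remember that epithelia can push cells out, so one on top may have been marked within. Before you dismiss it, compare undosed inserts, image earlier time points and look for marked cells in apical washes.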